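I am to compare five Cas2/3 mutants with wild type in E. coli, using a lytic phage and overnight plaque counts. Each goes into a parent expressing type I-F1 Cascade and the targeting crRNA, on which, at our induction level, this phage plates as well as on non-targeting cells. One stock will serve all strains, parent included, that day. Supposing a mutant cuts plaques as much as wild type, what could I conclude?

A drifting titre won't matter, since every lawn receives the same stock on the same day.

I would, though, be altering one part of a defence and seeing only whether the defence holds. That conceals damage whenever another part suffices. With M13, Cascade can suppress plaques unaided, so dead Cas2/3 mutants look healthy, and one needs plasmid transformation scored against Cascade alone.

For that to happen here, Cascade would have to protect by itself. But the parent already has Cascade and its guide, and is fully susceptible. Any protection must therefore depend on the added Cas2/3.

I'll count plaques as planned, and conclude that a mutant matching wild type retains enough function for full protection at this expression level.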